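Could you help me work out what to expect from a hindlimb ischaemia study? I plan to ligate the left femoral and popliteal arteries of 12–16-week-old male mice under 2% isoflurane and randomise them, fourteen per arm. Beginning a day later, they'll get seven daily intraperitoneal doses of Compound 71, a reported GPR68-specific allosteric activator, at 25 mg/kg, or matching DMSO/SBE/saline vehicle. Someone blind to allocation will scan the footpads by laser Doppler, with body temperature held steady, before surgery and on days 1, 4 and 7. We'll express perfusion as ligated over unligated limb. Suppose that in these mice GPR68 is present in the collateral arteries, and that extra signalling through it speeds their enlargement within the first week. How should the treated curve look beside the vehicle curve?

The detail that stands out is that Compound 71 is allosteric, so it should mainly amplify signalling where GPR68 is already being stimulated. That would limit it if the receptor were idle, but GPR68 responds to shear stress and acidity, and ligation diverts blood through the collaterals and raises shear in exactly the vessels you want to enlarge. This also makes a large effect on the unligated limb, your denominator, less likely.

Given your supposition, and adequate exposure at this dose, the treated curve should start with the vehicle curve and then climb above it. Both arms should have a ratio near 1 before surgery and fall together on day 1, to roughly 0.1–0.3. Take that scan before the first injection so that it gives you a clean measure of the initial injury.

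Vehicle mice should then recover partially on their own. By day 4 the treated mice may be modestly ahead, although the gap could still lie within the scatter, because arterial remodelling takes days. The clearest separation should come on day 7. Flow rises steeply with vessel radius, so even modest extra enlargement can improve footpad perfusion, but neither arm is likely to be back to normal.

The size of the gap will depend on the strain and the strength of the drug's effect. Compare the curves with a repeated-measures model, looking for a treatment-by-time interaction from day 1 onward.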